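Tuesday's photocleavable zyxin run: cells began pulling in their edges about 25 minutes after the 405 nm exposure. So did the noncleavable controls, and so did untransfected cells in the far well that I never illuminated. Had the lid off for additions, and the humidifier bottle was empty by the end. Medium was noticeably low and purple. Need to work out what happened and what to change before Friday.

Most likely the medium evaporated and lost CO2, leaving the cells hyperosmotic (low volume) and alkaline (purple). The unilluminated, untransfected cells retracted too, so neither cleavage nor 405 nm damage explains it, and Tuesday tells me nothing about zyxin.

For Friday, I'll fill the humidifier, confirm 5% CO2 reaches the chamber, and check that excessive gas flow isn't drying the bottle. I'll use warm, equilibrated medium and replace the lid straight after additions. If it must stay off, I'll add 20 mM HEPES and overlay with mineral oil, unless I'm adding hydrophobic drugs.

First I'll do an hour's mock run without 405 nm light, weighing the plate before and after. Weight loss means evaporation, while purple medium alone means poor CO2 delivery. If cells retract with neither, I'll check temperature and the additions.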